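Small succinate esters stud lipoarabinomannan, a bacterial glycolipid. Removing its esters with mild alkali makes it easier to detect in a sandwich antibody assay, although no antigen has been added. The esters probably cover places where the antibodies bind.

Similarly, proteins with a lipid anchor are identified by their movement into a detergent layer. When aggregated, some stay in the water and seem anchorless, probably because the lipid is buried. Unfolding them restores the movement. Both tests register only what is exposed.

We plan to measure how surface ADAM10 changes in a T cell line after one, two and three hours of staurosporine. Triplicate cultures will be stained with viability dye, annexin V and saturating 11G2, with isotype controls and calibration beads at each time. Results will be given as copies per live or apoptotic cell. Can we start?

This count rests on one site whose surroundings change between groups, so any covering of it will be scored as loss.

| Target | Feature detected | Probable cover |
|---|---|---|
| Glycolipid | Sugar termini | Esters |
| Anchored protein | Lipid | Aggregate |
| ADAM10 | Disintegrin domain | Membrane displaying phosphatidylserine |

Expect the apparent copy number to collapse on apoptotic cells, even though ADAM10-dependent shedding increases. Alkali or unfolding would destroy the cells, so surface molecules must be marked before any unmasking.

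**Before starting:** 11G2 by itself cannot supply this comparison, and beads cannot count hidden epitopes. Add an independent measurement.

- Sort intact annexin-positive and negative cells.
- Label equal numbers with membrane-impermeant biotin on ice, quench and lyse.
- Capture on streptavidin and run a denaturing blot for mature ADAM10, with no-biotin and cytosolic-protein controls.
- Compare apoptotic-to-live ratios. An 11G2 ratio far below the blot's would indicate masking.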